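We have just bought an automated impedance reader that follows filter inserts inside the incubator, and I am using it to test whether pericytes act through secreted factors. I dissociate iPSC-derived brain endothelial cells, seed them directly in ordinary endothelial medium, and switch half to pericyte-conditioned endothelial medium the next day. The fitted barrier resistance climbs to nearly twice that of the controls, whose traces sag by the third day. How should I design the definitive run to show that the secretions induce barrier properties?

Build the run around a control that has been protected during seeding. Freshly dissociated cells plated without ROCK inhibitor may reach only half their attainable resistance, and conditioned medium can repair this much as living pericytes do. Continuous impedance readings cannot tell you whether a rise is repair or induction unless that control is present.

Divide a single suspension, giving one half 10 µM Y-27632 and the other vehicle. Remove both at 24 hours by exchanging the upper and lower medium. Within each half, feed duplicate inserts conditioned endothelial medium and another pair unconditioned medium. Record for seven days, keep the blank and area corrections identical, and repeat until you have three independent differentiations.

Your claim rests on the two inhibitor-treated groups. If conditioned medium pushes resistance beyond an already high, sustained trace, it is adding tightness. If it works only in vehicle-seeded cells and brings them near the protected control, the secretions are relieving plating stress. Few lines have been examined this way, so let these four groups settle it for yours.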